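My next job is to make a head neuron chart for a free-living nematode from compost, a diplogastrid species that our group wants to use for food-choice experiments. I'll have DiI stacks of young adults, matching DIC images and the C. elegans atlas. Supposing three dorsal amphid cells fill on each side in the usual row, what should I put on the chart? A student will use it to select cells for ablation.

I need evidence for each name beyond its place in the row. Outside C. elegans, a familiar-looking dye pattern can have the ADL-like axon on a different cell. I don't know whether that applies to this species, but a wrong name would carry into every ablation, so I'll check.

I'll give the filled cells neutral numbers first and stain C. elegans alongside to verify the procedure. Then I'll trace each axon through fine optical sections, looking for one that bypasses the amphid commissure and branches dorsally and ventrally. Its owner is my ADL candidate, wherever it sits. I'll also try DiO on a separate batch and record that pattern separately, since the two dyes need not fill the same cells.

For the neighbours, I'll combine position relative to that anchor with any detail I can get on the endings. Two cilia on a bulbous base would suggest ADF.

The chart will show each cell's number, its provisional homolog and the supporting feature, and I'll have the student choose and record ablations by number.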